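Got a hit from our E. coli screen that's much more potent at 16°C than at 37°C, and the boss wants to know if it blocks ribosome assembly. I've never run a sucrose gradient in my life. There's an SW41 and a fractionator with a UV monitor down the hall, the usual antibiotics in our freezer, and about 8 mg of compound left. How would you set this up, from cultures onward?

I'd compare gradient profiles after a short treatment at 16°C, looking for precursor particles that appear while translation continues.

1. Measure MICs at 16°C in microplates. At 16 µg/ml, a 50 ml culture at 2x MIC costs 1.6 mg, so practise on untreated cells first.
2. Grow 50 ml LB cultures at 16°C to an OD600 of 0.2. Add vehicle, compound at 1x or 2x MIC, chloramphenicol at a dose that slows growth similarly, or vancomycin at 2x MIC as a cell damage control. Harvest half at 30 minutes and half after one control doubling, which takes several hours. Watch for falling OD600, a sign of lysis.
3. Chill, pellet and resuspend in 0.25 ml of RNase-free 20 mM Tris pH 7.5, 100 mM NH4Cl, 10 mM MgCl2 and 2 mM DTT.
4. Add 1 mg/ml lysozyme and RNase-free DNase, freeze-thaw three times, and clear at 20,000 g for 15 minutes at 4°C.
5. Make 10-40% sucrose gradients in the same buffer. Without a gradient maker, layer 40, 30, 20 and 10% and refrigerate overnight.
6. Load 5 to 8 A260 units in 200 µl and spin at 22,000 rpm for 16 hours at 4°C. Fill tubes to within 3 mm of the rim, balance them, hang all six buckets and have a regular user check.
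7. Fractionate at about 0.75 ml/min, monitoring 254 nm, and freeze 0.4 ml fractions.

After the large peak at the top come 30S, 50S and 70S. An assembly defect usually gives less 70S, more free subunits and shoulders on their light sides. After a doubling in the cold, even vancomycin can add a peak near 40S, where 50S precursors run, possibly through lysis. If it does, rely on the early samples. If the subunits are hard to interpret, repeat in 1 mM magnesium to split the 70S and compare total subunit pools.

Translation inhibitors also disturb assembly indirectly, so follow up a positive with an in vitro translation assay and primer extension for immature rRNA. Early precursor accumulation at a dose that spares translation is your best evidence, especially if labelled particles mature after washout. Keep about 2 mg for selecting resistant mutants, which could lead you to the target.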